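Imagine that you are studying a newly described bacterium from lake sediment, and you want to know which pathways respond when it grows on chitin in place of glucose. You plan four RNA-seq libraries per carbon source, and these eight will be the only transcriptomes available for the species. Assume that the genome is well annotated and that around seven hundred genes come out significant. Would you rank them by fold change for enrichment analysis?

Yes, you would. Let us recall when there is more to do. In several well-studied bacteria, significant genes with a wide range of expression across conditions show bigger fold changes. In Mycobacterium tuberculosis, this pulls enrichment toward pathways that are often on the move. Where you can measure that general variability and find that it correlates with your changes, you regress it out and present a second ranking beside the first.

Now count what we have here: eight libraries covering two conditions. Measuring general variability takes a diverse collection from the same species. Across our eight libraries, a responsive gene's spread would largely be the chitin response itself, so regressing it out would remove the very thing we came to study. Another species' collection would describe that species' regulation.

Your lake organism may have the same tendency, but these data cannot tell you. Keep the genes with adjusted P below 0.05, order them by signed log2 fold change, run preranked enrichment, and report that one analysis.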